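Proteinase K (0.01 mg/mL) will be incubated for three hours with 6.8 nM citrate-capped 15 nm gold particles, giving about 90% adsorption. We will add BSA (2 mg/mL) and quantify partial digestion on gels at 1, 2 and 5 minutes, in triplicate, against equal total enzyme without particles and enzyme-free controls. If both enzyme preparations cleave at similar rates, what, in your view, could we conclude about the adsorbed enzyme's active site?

The obvious reading is that proteinase K remains active on the gold, with its active site accessible even to a substrate as large as BSA. If adsorption had buried the site or unfolded most of the enzyme, digestion should have slowed sharply.

What could undo this is the enzyme left in solution, since the particles are not washed and the gel cannot tell which molecules did the cutting. However, that fraction is only about 10%, or 0.001 mg/mL. BSA is in large excess, at roughly 30 µM against 0.35 µM total enzyme, so the rate should scale approximately with the amount of active enzyme. If the bound fraction were inactive, the particle preparation would digest about ten times more slowly, achieving less in five minutes than the free preparation does in one. That difference could be hidden if both reactions had run to completion, but you are quantifying partial digestion at three early times, in triplicate, and would readily see it.

For free enzyme to explain similar rates, BSA would have to displace most of the adsorbed protease within the first minute or so. That is unlikely for a protein layer that has had three hours to settle on gold, and slower release would appear as a lag followed by accelerating digestion. The enzyme-free controls account for BSA loss unrelated to proteolysis.

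The straightforward reading therefore holds. Similar rates would mean that the adsorbed enzyme supplies most of the activity, and that in much of the bound population the active site is functional and open to BSA. This is consistent with the site generally facing away from the gold, although it does not define a single binding orientation. The residual free enzyme is too small a share to account for the result.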